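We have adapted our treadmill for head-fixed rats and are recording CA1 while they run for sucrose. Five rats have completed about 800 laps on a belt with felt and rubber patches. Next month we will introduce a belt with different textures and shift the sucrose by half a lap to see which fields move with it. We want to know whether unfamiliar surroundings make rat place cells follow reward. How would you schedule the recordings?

Most people would compare the old and new belts and credit novelty. But the new belt also comes second, and CA1 can turn mostly goal-referenced in a second environment and remain so once it is familiar.

Run your sucrose shift on the original belt before any rat meets the other. Repeat it on the second belt at first exposure, then after 800 laps there. A return toward baseline supports novelty, while a lasting bias supports history.

The evidence is limited, comes from mice and varies between labs, so let that last session show what your rats do.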